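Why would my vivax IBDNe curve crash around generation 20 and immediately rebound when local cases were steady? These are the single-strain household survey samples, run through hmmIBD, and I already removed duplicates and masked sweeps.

A crash with an immediate rebound is most likely an artefact. IBDNe can oscillate when the segment length distribution has a bump it cannot fit smoothly. Generation 20 draws heavily on segments of roughly 2 to 8 cM, but much longer ones can distort it too. I'd consider these causes, in order:

- Close relatives probably remain. Removing duplicates leaves siblings from shared bites or relapses, which household sampling enriches. Segments with a common ancestor under 1.5 generations ago can contribute to a dip near generation 20, even when accurately called. This may not hold everywhere, including in vivax, so check it: keep one isolate per household, then rerun keeping one per cluster sharing over 50%, 25% and 20% of the genome. Pruning is only a rough proxy for segment age, and overdoing it can inflate recent Ne.
- Segments may be miscalled near your length cutoff. Genotype errors or undetected minor clones chop long tracts into short ones, while sparse markers blur their lengths. Confirm Fws is at least 0.95, rejoin segments separated by gaps under about 0.6 cM with at most one discordant site, and exclude subtelomeres and pir genes, which a sweep mask can miss.
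- The map or masking may distort lengths. hmmIBD defaults to a falciparum recombination rate and reports positions in base pairs, so check that calling and conversion to cM use the same rate. Cutting out sweeps can also leave many fragments of similar length.
- There may be too few segments for a stable fit. Wide bootstrap intervals, or a dip that wanders between random seeds, would point to this.

The quickest check is to histogram segment lengths, then plot total IBD by pair and the 2 to 8 cM segments by position. Pileups at particular loci or mask edges implicate those regions, strings of fragments suggest broken tracts, and a few dominant pairs suggest relatives. Then rerun with mincm at 2, 3 and 4. A dip that follows the cutoff is technical. Keep about 2 for the final curve, since higher cutoffs retain relatives' long segments and weaken older estimates.

If it survives, simulate a constant population with your sampling (siblings included) and marker density through the same pipeline and pruning, and report only the broad trend unless the dip clearly exceeds that noise and has independent support. Steady cases don't exclude a real founder event or importation, and with relapses, 20 generations could predate your records.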